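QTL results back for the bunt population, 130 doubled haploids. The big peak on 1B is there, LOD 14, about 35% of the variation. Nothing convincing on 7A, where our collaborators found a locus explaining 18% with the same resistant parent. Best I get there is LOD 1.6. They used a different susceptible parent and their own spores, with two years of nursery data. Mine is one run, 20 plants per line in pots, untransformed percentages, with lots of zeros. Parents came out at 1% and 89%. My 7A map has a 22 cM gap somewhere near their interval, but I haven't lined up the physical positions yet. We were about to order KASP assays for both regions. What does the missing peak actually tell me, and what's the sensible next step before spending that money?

The missing peak tells you that 7A has no large overall effect in this cross and test, but it doesn't show that the locus is absent. A true 18% effect would typically give a LOD of 5 or 6 with 130 lines, whereas yours corresponds to about 5%. I'd order the 1B assays and hold the main 7A order while you reanalyse.

I have two main suspects. One is the pot test, if you vernalized the plants and grew them indoors. Some bunt resistance that works in a nursery barely shows under those conditions, possibly because long, constant cold favours the fungus, and your parents can still score normally. Only a field test will show whether 7A behaves this way.

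The other is masking by 1B, because lines already near zero can't show further resistance. Refit infected and total plant counts with a binomial model allowing for overdispersion, including 1B, 7A and their interaction. Then compare the 7A alleles among the roughly 65 lines with the susceptible 1B allele. A clear advantage for the resistant parent's allele would support the locus, and testing one prespecified position doesn't need a genome-wide threshold.

Next, your susceptible parent may share the 7A allele, or your spores may overcome it. Their 18% may also be an overestimate, as initial effects often are, and one run of 20 plants adds noise. The gap alone is a weaker explanation, since interval mapping recovers most of the information across 22 cM. However, it could mark a stretch where your parents are identical by descent.

So place both sets of markers on the same reference assembly, and ask your collaborators for their peak marker genotypes and a few assay aliquots to try on all three parents. If yours differ, type two or three markers across the population. If they share the haplotype, your cross probably can't test this locus.

If it's still unclear, retest about 20 lines of each 7A class, all lacking 1B resistance, in an autumn-sown nursery with both spore sources and two replicates of at least 30 plants. Include a few of their lines with known 7A status. An effect with only their spores points to race specificity, while an effect with yours points to the pot test. Buy the 7A assays if the effect holds against the bunt you need to control, and drop the locus only if it fails in the field, preferably over two seasons.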